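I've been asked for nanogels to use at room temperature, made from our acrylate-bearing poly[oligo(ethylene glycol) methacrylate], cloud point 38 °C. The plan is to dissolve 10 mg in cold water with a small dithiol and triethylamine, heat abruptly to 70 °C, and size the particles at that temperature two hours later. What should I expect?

The measurement shows that something has formed, whereas I need it to hold together. Shape can look right while a harder requirement fails. In ageing mutant flies, nerve branches often stay long even as their synapses deteriorate.

Here heat alone makes particles, bonded or not, so their size will flatter the batch. I expect small aggregates that dissolve on cooling, probably because the collapsing chains leave the reagents in the water.

I'll instead dissolve the polymer in 20 mL of THF, add one thiol per acrylate and catalytic triethylamine, and promptly drip this into 60 mL of vigorously stirred deionized water at 70 °C, vented in the hood. After two hours I'll cool a sample, and accept it only if the particles swell rather than vanish.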